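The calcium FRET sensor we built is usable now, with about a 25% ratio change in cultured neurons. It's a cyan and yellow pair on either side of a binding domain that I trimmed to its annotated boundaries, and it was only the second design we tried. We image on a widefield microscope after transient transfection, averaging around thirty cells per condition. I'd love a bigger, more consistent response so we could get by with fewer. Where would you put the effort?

I'd put it into the two linkers, since a few residues can greatly change fluorophore orientation, and annotated boundaries often cut a domain too tightly. Try adding back 0, 2, 4 or 8 native residues at each end, giving sixteen combinations. Then try a circularly permuted acceptor, such as cp173Venus, in the best few.

Screen in HEK cell lysates on a plate reader, comparing EGTA with about 1 mM free calcium. Take the best three into neurons alongside your current sensor, since affinity and kinetics can shift too.

For consistency, subtract background in each channel, normalize each cell to its baseline and use a fixed expression range. If you simply need a calcium readout, Twitch-2B is a quicker route, or jGCaMP8 if you don't need a ratio.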